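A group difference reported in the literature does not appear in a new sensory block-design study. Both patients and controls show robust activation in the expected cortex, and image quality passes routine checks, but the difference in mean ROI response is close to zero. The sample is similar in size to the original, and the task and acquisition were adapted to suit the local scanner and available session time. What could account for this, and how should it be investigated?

My first suspect is the adapted protocol. Robust activation shows that the task works, but the group difference may depend on conditions you changed. If patients habituate less, for example, shorter blocks would remove the late period where the groups diverge. Undershoots from repeated brief stimuli can also accumulate and lower the plateau, so groups that differ only in undershoot may look alike in short blocks. Shorter rests or stronger stimuli could also hide a difference.

Compare the protocols line by line, then plot group time courses, separating early and late responses within blocks and across runs. If rests are long enough (about 20 s), also compare the undershoot 6 to 10 s after each block. Rerun the original ROI definition and model, and compare medication, symptom severity and motion.

The other strong possibility is an overestimated original effect, which leaves a similar sample underpowered. If your confidence interval includes the published effect, the result is inconclusive. To settle it, run both protocols in the same participants, powered for about half that effect.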